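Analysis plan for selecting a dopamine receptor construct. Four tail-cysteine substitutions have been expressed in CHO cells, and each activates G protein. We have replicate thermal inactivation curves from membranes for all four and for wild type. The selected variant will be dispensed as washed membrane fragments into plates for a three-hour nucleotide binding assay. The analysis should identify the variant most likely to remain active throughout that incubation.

The usual approach ranks variants by membrane melting temperature, which can mislead when the receptor is later purified. Loss of a palmitoylation site may become costly only in detergent, reversing the order. Our plates receive membrane fragments, however, so the receptor stays in the environment where it was screened, and the usual ranking applies. We will fit each curve, compare midpoints with their replicate uncertainty, and select the most stable functional variant. We will then confirm that its membranes remain active for three hours at assay temperature. No detergent comparison is needed.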